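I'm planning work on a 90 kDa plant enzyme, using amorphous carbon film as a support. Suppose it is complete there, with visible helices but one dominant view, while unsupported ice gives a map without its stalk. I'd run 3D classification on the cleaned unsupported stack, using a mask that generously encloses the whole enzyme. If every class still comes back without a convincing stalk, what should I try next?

Many people would blame a mask that clips the stalk, but yours leaves room for it. I'd look at the assumption that failing to get a separate group means a subpopulation doesn't exist. With weak signal, a sorting procedure tends to spend its few groups on variants of the most numerous type, and distributes the rare type among them. Stalkless particles could be doing that to complete ones, some of which may also have left during cleaning. You could end up abandoning a dataset that contains your missing angles.

Try a deeper 2D search next. Unsupported ice can harbour an intact minority that 2D selection recovers more accurately than 3D classification, in views complementary to those on graphene oxide. That comes from one protein on a different support, so treat it as a possibility to check.

Process the carbon data separately to learn how the stalk looks in projection. Go back to the unsupported stack as it was before cleaning, remove the populous stalkless classes, and reclassify the remainder in 2D with more classes. Vary the number and repeat until no further complete views appear. Keep even thinly populated classes showing stalk and helices, compare their orientations with those on carbon, and merge if they fill gaps.

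If they don't, collect a small set tilted by 30–35°. You will lose signal, but maps can improve even below 100 kDa, so let that trial decide whether to collect more.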